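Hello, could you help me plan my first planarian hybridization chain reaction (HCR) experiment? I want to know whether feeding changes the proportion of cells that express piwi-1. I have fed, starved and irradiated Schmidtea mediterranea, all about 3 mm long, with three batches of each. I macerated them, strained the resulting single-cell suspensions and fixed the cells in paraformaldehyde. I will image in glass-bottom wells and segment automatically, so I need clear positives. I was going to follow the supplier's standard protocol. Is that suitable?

Go ahead with the supplier's standard protocol for cells. Special preparation matters when the worms are stained intact, because deep cells can be too dim to segment. In that case I would add DEEP-Clear S1 after bleaching, as proteinase K does little for brightness. Your material is already a single-cell suspension, with no surrounding tissue to get through, and such cells label well without S1.

1. Wash out the fixative and permeabilize in cold 70% ethanol as the supplier directs. Pellet gently at each exchange, because losing cells unevenly could change your proportions.
2. Set aside an aliquot from each condition to receive hairpins but no probes. Process these and the irradiated cells with everything else.
3. Rinse out the ethanol and prehybridize for 30 minutes at 37°C.
4. Add probes at the recommended concentration and hybridize at 37°C for the recommended time.
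5. Do the standard washes in probe wash buffer at 37°C, then rinse in 5× SSC with detergent.
6. Equilibrate the cells in amplification buffer. Meanwhile, heat each hairpin separately to 95°C for 90 seconds and let it cool in the dark for 30 minutes.
7. Amplify overnight in the dark at room temperature with 60 nM of each hairpin.
8. Wash thoroughly, stain with DAPI and settle the cells in coated wells, sparsely enough that few touch.
9. Image every well with the same settings, avoiding saturation.
10. Choose one threshold using the no-probe aliquots, and confirm that the irradiated samples have lost nearly all positives. Check several fields by eye, excluding clumps and debris without nuclei.

Finally, divide the number of positive cells by the number of nucleated cells in each batch. Compare fed and starved animals using the batches as your replicates, since cells from one preparation are not independent samples of the feeding response.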